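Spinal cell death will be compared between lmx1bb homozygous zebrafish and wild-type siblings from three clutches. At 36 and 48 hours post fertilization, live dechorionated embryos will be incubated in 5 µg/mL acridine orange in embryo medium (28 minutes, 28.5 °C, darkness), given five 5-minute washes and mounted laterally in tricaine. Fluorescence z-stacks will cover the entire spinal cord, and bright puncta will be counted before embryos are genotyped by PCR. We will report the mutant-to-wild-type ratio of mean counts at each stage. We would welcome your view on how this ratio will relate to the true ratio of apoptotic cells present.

Let's write each count as the number of apoptotic cells present multiplied by the fraction we detect, plus any false puncta. If that fraction is shared between genotypes and false puncta are few, our ratio tracks the true one even though we miss some cells.

First we ask whether dye in the bath reaches the spinal cord. If it barely did, we could miss a real increase. But acridine orange is a small, membrane-permeant weak base, the chorions are off, and the trunk is thin at these stages. About half an hour at 5 µg/mL is an ordinary exposure for labelling dying cells in the embryonic nervous system, and acidic corpses retain the dye during washing. To distort the ratio, labelling would have to fail almost completely or differ appreciably by genotype. We have no good reason to expect either in identically treated siblings.

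Then we ask whether each punctum is one apoptotic cell. A cell can fragment, several corpses can share a phagocyte, and an occasional bright spot will be something else. Proportional miscounting cancels, whereas a shared background pulls the ratio towards one. For illustration, if a tenth of wild-type puncta were background, a true doubling would read as 1.9. Background would have to rival the real signal to change our interpretation, which is unlikely when we count bright puncta and use the stacks to exclude skin. Dying cells are also normally sparse enough here to resolve separately, and covering the whole cord avoids regional sampling bias.

So we should expect the measured ratio to approximate the true ratio of apoptotic cells present at each stage, near one if death is unchanged and correspondingly higher if it is increased. Absolute counts may be imperfect, but the comparison at 36 and 48 hours stands as planned.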